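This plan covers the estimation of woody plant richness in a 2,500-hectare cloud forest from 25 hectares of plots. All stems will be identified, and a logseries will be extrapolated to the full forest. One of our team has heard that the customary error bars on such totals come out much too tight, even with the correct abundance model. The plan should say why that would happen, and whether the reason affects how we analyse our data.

The effect is real, but its cause is unsettled. When 1% of a diverse region is sampled, extrapolated totals have a standard error about three to five times what Fisher's variance implies, with the largest gap in the smallest samples. Nominal 95% intervals miss more often than they hit, even under an exact logseries.

Fisher's formula treats the number of individuals as fixed, which might explain a milder shortfall that also affects local counts. His variance also levels off at α ln 2 as area grows, where α is the diversity parameter. That ceiling may worsen the regional shortfall, but so might the magnification of error in α during extrapolation.

Our analysis does not depend on which explanation is right. Under the logseries, the area-based variance matches the real error and gives about 95% coverage for regions 100 to 50,000 times the sampled area. We will apply it as follows.

1. We will count species, s, and stems, n, and set a = 25 and A = 2,500 hectares.
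2. We will solve s = α ln(1 + n/α) numerically and define ω = aα/n.
3. We will estimate richness as S = α ln(1 + A/ω).
4. Using U = S − s, x = a/(a + ω) and X = A/(A + ω), we will calculate Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).
5. We will refit about 1,000 samples simulated from the fitted model. Should their estimates vary more than step 4 predicts, the simulated interval will take its place.
6. We will assess local fit with a discrete-adjusted Kolmogorov-Smirnov test, without treating a pass as proof against regional bias.

The interval leaves out model error, and its coverage has not been established for real, clumped forests at this scale. Our headline result will be S ± 1.96√Var(S), explicitly conditional on the logseries applying to the whole forest.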